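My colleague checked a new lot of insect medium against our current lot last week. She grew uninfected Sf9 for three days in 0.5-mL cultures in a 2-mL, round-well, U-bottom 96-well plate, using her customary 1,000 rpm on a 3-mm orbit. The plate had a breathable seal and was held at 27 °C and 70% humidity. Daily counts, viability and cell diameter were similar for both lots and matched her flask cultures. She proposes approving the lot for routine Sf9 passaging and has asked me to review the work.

The usual approach is to keep the speed at which healthy Sf9 grow well, and its flaw is that the speed may fail to suspend larger cells. Settling velocity follows diameter squared. In these plates on this orbit, Hi5 and Sf9 swollen by baculovirus need about 1,200 rpm, even when the job is only virus amplification.

Her cells, however, were uninfected Sf9 from beginning to end. They are the very cells for which her setting was established, and their growth matched the flasks. The concern does not apply, and the comparison can be reviewed in the ordinary way.

1. Confirm from her records that both lots were seeded from the same parent culture at the same density, and that replicate wells were spread across comparable plate positions.

2. Plot the logarithm of viable cell density against time for each culture, and select the interval over which it is approximately straight.

3. Calculate doubling time as t × ln 2 / ln(C₂/C₁), where C₁ and C₂ are the viable densities at the start and end of an interval of length t.

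4. Compare mean doubling time, its spread and final viability between lots, using the laboratory's normal acceptance limits. Treat repeated counts of a single well as one culture.

5. Record the lot numbers, passage number, plate type, fill volume, orbit and speed with the decision.

Her incubation conditions were also appropriate. Three days under a breathable seal in a humidified chamber is within the roughly four days allowed before evaporation becomes a concern.

Provided that the calculated values meet the usual limits, I recommend approving the lot for Sf9 passaging as she proposes. Her measurements at 1,000 rpm answer the question she asked, and there is no reason to repeat them at a higher speed.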